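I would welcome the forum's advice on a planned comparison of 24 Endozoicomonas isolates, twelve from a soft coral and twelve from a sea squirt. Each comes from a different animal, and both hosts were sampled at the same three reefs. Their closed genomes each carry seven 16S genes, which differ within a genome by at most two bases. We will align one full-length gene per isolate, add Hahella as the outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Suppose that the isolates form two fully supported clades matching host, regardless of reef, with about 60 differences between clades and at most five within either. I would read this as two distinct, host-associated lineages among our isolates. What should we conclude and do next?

Let's see whether anything between the animal and the tree could manufacture that split. Each isolate comes from a different animal, so you have not counted one colony twelve times. Both hosts were sampled at the same three reefs, and the grouping holds across them, so geography does not explain it.

Culturing comes next, and it keeps only what grows. Either animal could harbour other Endozoicomonas, including the other lineage at low abundance. That would matter if you claimed strict host specificity, but your reading is explicitly about your isolates.

Then you choose one gene out of seven, which is where I would normally hesitate, because divergent copies can put the same organism in different places on a tree. Here the genomes are closed and the copies differ by at most two bases. Swapping copies could rearrange the tips within a clade, but it could not create or erase a gap of about 60. Scattered sequencing errors would be far too few as well, and would have no reason to follow host.

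Could the tree itself mislead? Hahella might attach in an uncertain position, and bootstraps can strongly support a biased model. Yet the separation is already there in the raw distances, about four percent between groups against roughly a third of a percent at most within them. It does not depend on the root or on a subtle modelling choice. Transfer of ribosomal genes could complicate the deeper ancestry, but all seven copies agree in every genome, and nothing here suggests a recent mixture. Even an old replacement would leave a consistent inherited difference that tracks host.

None of these alternatives survives, and I would be very confident in your reading. You would have two distinct, host-associated lineages among these isolates, with the association repeated across three reefs. Go ahead with the analysis as planned and report it in those words. No additional control is needed to support that conclusion, and the closed genomes are ready for asking how the two lineages differ.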